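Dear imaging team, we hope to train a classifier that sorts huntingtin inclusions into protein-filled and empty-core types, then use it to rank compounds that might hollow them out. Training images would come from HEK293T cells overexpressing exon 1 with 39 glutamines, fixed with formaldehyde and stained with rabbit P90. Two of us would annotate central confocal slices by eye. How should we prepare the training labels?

Build them from two stains, because P90 alone would teach the classifier to call full inclusions empty. In your cell system, mouse PHP9 fills inclusions that appear as P90 rings, though the mechanism is not settled. Co-stain with both, using distinguishable secondary antibodies, and annotate the same central slice in each channel. Label a ring that PHP9 fills as containing huntingtin. Label double rings, or rings with faint PHP9, as undetermined. Neither pattern demonstrates emptiness, so remove the empty-core class before training or ranking any compounds.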